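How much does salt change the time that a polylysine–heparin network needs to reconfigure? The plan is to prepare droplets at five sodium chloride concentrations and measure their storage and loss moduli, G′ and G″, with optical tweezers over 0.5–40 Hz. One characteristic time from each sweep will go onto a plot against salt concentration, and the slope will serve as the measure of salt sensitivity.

The slope is meaningful only if every point represents the same mode. Consider a fluid with fast and slow Maxwell modes, having times τ₀ and τ₁ and viscosities η₀ and η₁. Their stresses add, so at ω = 2πf,

G′ = Σ ηᵢτᵢω²/(1 + ω²τᵢ²) and G″ = Σ ηᵢω/(1 + ω²τᵢ²).

Set these equal and write x = ωτ₁. For widely separated times, ωτ₀ is negligible near the slow relaxation, leaving

(x − 1)/(1 + x²) ≈ η₀/η₁.

The left side never exceeds about 0.21. Allowing for finite τ₀, a viscosity ratio beyond roughly a quarter therefore pushes the crossing toward the fast mode. If salt moved your droplets across that threshold, inverse crossovers would distort the slope.

The full expressions still contain τ₁, which probably reflects reconfiguration. Fit them jointly at each concentration, and compare with a one-mode fit. Measure lower frequencies if 1/τ₁ falls below your ω range or τ₁ changes on omitting the bottom two points. Then build the salt plot from τ₁ with error bars, using the single-mode time wherever one mode suffices.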